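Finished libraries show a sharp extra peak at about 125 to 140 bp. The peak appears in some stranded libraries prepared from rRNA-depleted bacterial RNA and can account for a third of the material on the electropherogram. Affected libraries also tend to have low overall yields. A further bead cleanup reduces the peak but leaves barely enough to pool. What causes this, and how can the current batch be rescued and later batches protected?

That peak is almost certainly adapter dimer, which forms when too little insert reaches ligation. Low RNA recovery after depletion is likeliest, followed by degraded or overfragmented RNA. Qubit readings and a Pico trace of depleted RNA help separate these.

To rescue the batch, pool affected libraries by their molarity excluding dimer, then clean the pool with 0.8 to 0.9x beads, since pooling reduces handling losses. If yield is short, add three or four PCR cycles after removing dimer, then clean again. Gel selection is the fallback. Aim below about 0.5% dimer, because it clusters preferentially, and remake the weakest libraries, as PCR cannot restore complexity.

Next time, start near the kit's maximum input, dilute adapter two- to fivefold for weak samples, add it separately from the ligation mix, and shorten fragmentation for degraded RNA.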